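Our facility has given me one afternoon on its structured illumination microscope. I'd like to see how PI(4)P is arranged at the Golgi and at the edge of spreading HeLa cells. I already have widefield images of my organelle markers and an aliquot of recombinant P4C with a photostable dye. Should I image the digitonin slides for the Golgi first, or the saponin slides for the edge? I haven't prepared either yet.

Make one kind of slide. Separate detergents are an antibody requirement, whereas SNAP-P4C shows plasma membrane, Golgi and endosomes within one cell.

Fix for 20 minutes using 4% paraformaldehyde plus 0.2% glutaraldehyde prewarmed to 37°C, and quench with ammonium chloride. Then give 45–60 minutes on ice in PIPES buffer containing 0.5% saponin, 5% BSA and 500 nM probe. Finish with cold washes and a 2% paraformaldehyde post-fix.

The evidence is chiefly qualitative, so confirm all three pools against your markers on the widefield before your session.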